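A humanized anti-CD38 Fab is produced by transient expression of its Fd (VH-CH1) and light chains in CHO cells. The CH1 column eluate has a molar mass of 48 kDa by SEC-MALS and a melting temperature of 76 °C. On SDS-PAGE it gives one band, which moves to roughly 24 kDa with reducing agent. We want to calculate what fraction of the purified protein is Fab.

Begin with what the cells can secrete. BiP retains most unpartnered Fd, but some humanized Fd chains exit as stable, disulfide-linked homodimers alongside Fab. CH1 resin collects both.

Let x be the mole fraction of homodimer, and let H and L be the chain masses. The mean mass is approximately (1−x)(H+L) + 2xH = H + L + x(H−L). Because H nearly equals L, SEC-MALS barely responds to x. Gel patterns and melting temperatures are also alike, so the existing data leave x undetermined.

Non-reduced intact LC-MS can distinguish H+L, 2H and 2L, each adjusted for modifications and lowered by 2 Da per disulfide. Run it first to identify the species.

If only Fab and Fd dimer are present, N molecules contain N(1−x) light chains and N(1−x) + 2Nx = N(1+x) Fd chains. The molar Fd:light ratio is therefore R = (1+x)/(1−x), which rearranges to

x = (R−1)/(R+1).

Measure R by resolving the reduced chains and calibrating each response. The Fab fraction is 1−x. For example, R = 2 would mean only two-thirds Fab, although both chains are plainly present.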